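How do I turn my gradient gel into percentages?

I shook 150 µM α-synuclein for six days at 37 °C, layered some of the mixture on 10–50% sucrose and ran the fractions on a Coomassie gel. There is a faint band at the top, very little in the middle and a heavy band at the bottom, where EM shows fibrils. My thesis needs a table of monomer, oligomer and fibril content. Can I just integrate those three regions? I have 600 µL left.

Accepted answer: Use some of that 600 µL first, because your heavy band could contain two things. Dense synuclein oligomers can travel into 50% sucrose alongside fibrils, and seeing fibrils on a grid does not tell you what share of the mass they make up. Fortunately, a brief spin without sucrose brings down fibrils while leaving those oligomers behind.

Mix the sample by pipetting, with no sonication, and keep part unspun. Spin a measured volume, say 300 µL, in its own buffer for 30 minutes at 100,000g. Draw off the liquid and compare it with the unspun portion by densitometry:

s = supernatant concentration / unspun concentration

Put that liquid straight onto a 10–50% step gradient for 4 hours at 113,000g. Give fresh monomer, preformed fibrils and your unspun portion a tube each. Run every fraction on SDS-PAGE, right down to the bottom, and scale the bands by fraction volume. Wherever fresh monomer runs, usually 10% sucrose or less, is your monomer zone. Let m be the proportion of the recovered supernatant protein found there. Everything below it now counts as oligomer, even at 50%.

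Your table entries are:

- Fibril % = 100(1 − s)
- Monomer % = 100sm
- Oligomer % = 100s(1 − m)

They always total 100, so check separately that you recovered what you loaded. Then make negative-stain grids of the bottom fraction with and without the first spin. If short fibrils persist, spin longer and verify that your fibril control clears. Look at the pellet too, and label it "pelletable material" if it isn't convincingly fibrillar.

Your original reading may hold up. The evidence for this overlap rests largely on one γ-synuclein variant, so the controls are needed to validate the spin for your protein. Also note in the table that small or fragile oligomers can score as monomer.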